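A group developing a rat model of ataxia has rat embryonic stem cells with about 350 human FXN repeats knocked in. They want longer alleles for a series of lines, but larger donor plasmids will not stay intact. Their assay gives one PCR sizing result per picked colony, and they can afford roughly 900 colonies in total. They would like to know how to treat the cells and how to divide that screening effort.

Pilot an adjacent wild-type Cas9 cut against a nick, with the cut as the leading candidate. The reasoning follows from how an expanded colony arises.

A founding cell must receive a lesion, add repeats during repair, and survive. Misaligned copying is a plausible source of those additions. Call the overall probability p. In mouse ES cells, a double-strand break beside FXN gives p of roughly 0.03, with gains of a hundred or more repeats and most other tracts unchanged. Nicking spares the flanks and works at C9orf72, but at FXN its p may be near zero.

If colonies are independent, the chance that n colonies contain no expansion is (1−p)^n. Setting this to 0.05 gives

n = ln(0.05)/ln(1−p).

Thus n is about 100 when p is 0.03 and about 300 when p is 0.01. As p approaches zero, n grows without limit, so extra screening cannot rescue an ineffective enzyme. Conversely, finding nothing only bounds p below about 3/n with 95% confidence.

The mouse estimate is poorly constrained, results differ between labs, and rat cells may behave differently. The group should therefore measure p as follows.

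1. Select a guide cutting unique sequence about 15 bp from the repeat, testing each side if resources allow.
2. For each enzyme, precomplex 120 pmol of protein with 230 pmol of guide and electroporate two million cells without donor or selection.
3. Adapt the mouse schedule, which uses feeders first, gelatin after two days, and picking on day ten.
4. Screen about 200 colonies per enzyme and 100 untreated subclones by PCR beside parental DNA. Do not count failed amplification as expansion, because primer sites can be deleted.
5. Confirm length, purity and mosaicism with long reads. Sequence both flanks, retain cut but unexpanded controls, and recheck the guide site before any further round.
6. Estimate p as confirmed expansions divided by colonies screened, and spend the remaining 400 colonies on the better treatment if it outperforms the untreated cells.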